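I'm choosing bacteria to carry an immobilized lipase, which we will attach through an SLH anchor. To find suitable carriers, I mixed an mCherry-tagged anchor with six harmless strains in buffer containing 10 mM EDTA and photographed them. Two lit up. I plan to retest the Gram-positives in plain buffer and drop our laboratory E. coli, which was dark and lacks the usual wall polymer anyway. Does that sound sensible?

Keep E. coli in the retest. An SLH domain can bind cells that lack its textbook ligand, and EDTA disrupts the outer membranes and S-layers where other ligands may sit. All four dark strains are therefore still candidates.

Halve each of the six cultures, stain one half with EDTA and the other without, and photograph intact cells at matching exposures. Choose carriers from the untreated images, counting any strain that lights up only there as a binder. Reject a strain as showing no detectable binding when both halves stay dark.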